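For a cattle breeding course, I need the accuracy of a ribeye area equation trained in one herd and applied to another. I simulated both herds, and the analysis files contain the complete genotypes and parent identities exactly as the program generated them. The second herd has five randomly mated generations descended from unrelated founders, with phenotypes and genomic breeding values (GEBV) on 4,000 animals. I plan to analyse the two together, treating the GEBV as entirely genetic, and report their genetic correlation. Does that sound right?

Yes, go ahead. A GEBV needs its own residual when genotyping errors, imputation or wrongly recorded parents give it variation that does not follow the pedigree. Your files hold the simulator's exact genotypes and true parents, so those sources are absent. Each GEBV is an exact additive sum of alleles passed down the same pedigree you will fit.

Use only the second herd's records, and build the relationship matrix from all five generations and their founders. In bivariate REML, model ribeye area with any fixed effects you simulated, an animal effect and a freely estimated residual. Give the GEBV a mean and an animal effect, and leave the 2 × 2 genetic covariance matrix unstructured. Fix the GEBV residual variance at a tiny positive value, such as 0.01% of its total variance, so that the software can invert the residual matrix. Set the residual covariance to zero.

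Divide the genetic covariance by the square root of the product of the two genetic variances. Present that value to the class as the accuracy, together with its standard error.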